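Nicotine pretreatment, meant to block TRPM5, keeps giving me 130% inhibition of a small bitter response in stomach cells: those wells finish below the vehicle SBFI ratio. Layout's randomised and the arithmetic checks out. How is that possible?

Most likely, nicotine lowers the SBFI ratio on its own, and your small response magnifies that shift. If vehicle reads 1.00, agonist 1.10 and nicotine plus agonist 0.97, you get 130% inhibition. But if nicotine alone reads 0.87, the response is still 0.10 and nothing was blocked.

Run vehicle, agonist, nicotine alone and both together, reading before pretreatment, before agonist and afterwards. Compare the combination minus nicotine alone with agonist minus vehicle, and report those ratio changes with confidence intervals. Any existing reads from just before agonist addition may already show the offset.

The shift could be a real fall in resting sodium, even at low micromolar doses. Millimolar nicotine can also alter pH, which affects both sodium transport and SBFI. Match the buffer pH after adding nicotine, especially with the acidic tartrate salt, and use fresh stock. Check raw 340 and 380 nm signals, including dye-free cells with nicotine, and subtract treatment-matched backgrounds. If the drop persists with sodium clamped by gramicidin and monensin, suspect the measurement and try ING-2.

If nicotine alone does nothing, check whether the undershoot exceeds your variation between experiments, as 130% may be indistinguishable from 100%. Either way, nicotine also acts on nicotinic and bitter receptors, so make knockdown your main test of TRPM5, with a non-targeting control and verification by qPCR. Switching to TPPO may not settle it, because high doses can raise the SBFI ratio in HGT-1 stomach cells and hide any block. If you try 50 to 100 µM, first check that it leaves your baseline unchanged.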